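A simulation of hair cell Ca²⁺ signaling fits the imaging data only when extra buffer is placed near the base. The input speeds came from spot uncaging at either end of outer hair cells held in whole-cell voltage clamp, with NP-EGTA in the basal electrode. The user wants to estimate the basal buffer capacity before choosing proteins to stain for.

Most people first adjust the buffer term until the curves match, but that may simply fit the electrode. It keeps supplying Ca²⁺-binding cage, probably forming a sink that slows baseward spread. Replace the input speeds before tuning anything. Incubate fresh tissue for 40 minutes at 37°C in DMEM containing 20 µM NP-EGTA AM, 20 µM Fluo-4 AM, and 250 µM sulfinpyrazone. Wash it, flash unpatched cells, and derive speeds from distance against half-rise time, matching batches and amplitudes. Pursue a basal buffer only if the refitted simulation still requires one.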